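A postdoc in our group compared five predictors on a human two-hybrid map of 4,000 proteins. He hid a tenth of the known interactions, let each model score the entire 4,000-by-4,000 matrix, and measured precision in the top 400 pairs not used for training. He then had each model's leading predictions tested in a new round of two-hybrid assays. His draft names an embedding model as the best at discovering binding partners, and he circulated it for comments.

In maps like this, a protein paired with itself is far likelier to test positive than two different proteins, sometimes by tens of times. His ranking therefore blends an easy task with a hard one. The new assays share that weakness, because correctly guessed homodimers confirm.

The draft first needs a table counting self-pairs in each model's top 400, held-out hits and confirmations. Next, he should mask the diagonal for all five models, keep training pairs excluded, and discard held-out self-interactions. A freshly drawn top 400 gives the precision that matters, and the precision-recall area needs recalculating too. How far either will fall cannot be known beforehand.

Self-pairs deserve a separate contest against random self-pairs and self-pairs ordered by training degree, as self-binders tend to have more interactions. The assay results should also be divided by pair type, with counts and confidence intervals. Any model with few heteromeric pairs tested is still unvalidated for partner discovery.

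His claim stands if the embedding model stays ahead off the diagonal. If not, he should credit it with predicting self-interaction.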